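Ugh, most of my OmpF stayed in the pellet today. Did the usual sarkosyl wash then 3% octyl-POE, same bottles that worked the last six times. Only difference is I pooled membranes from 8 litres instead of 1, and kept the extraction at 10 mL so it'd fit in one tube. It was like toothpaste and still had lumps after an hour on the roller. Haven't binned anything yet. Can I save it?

Yes, very likely. You gave eight times the membrane the usual amount of detergent, so there wasn't enough to dissolve it, and a paste can't mix properly anyway. OmpF is very stable and should still be folded in that pellet.

- Keep today's supernatant and the pellet at 4 °C. Freeze the pellet if you can't get to it within a couple of days.
- Resuspend the pellet in about 40 mL of your usual buffer without detergent, adding it gradually and using a Dounce homogeniser until there are no lumps. Doing this before adding detergent avoids foam.
- Bring it to 80 mL with a final 3% octyl-POE, which restores your usual ratio. Mix it in one bottle and split it between tubes only for the spin.
- Extract for an hour at your usual temperature, then spin as normal, typically 100,000 g for 45 to 60 minutes.
- Extract the remaining pellet once more in 40 mL. Run boiled samples of all the supernatants and the final pellet, loading equivalent proportions, and pool the good extracts, including today's.

If the suspension is stringy, DNA is contributing, so add DNase I at about 10 µg/mL with magnesium (5 mM above any EDTA) for 20 minutes before the detergent. If the sarkosyl wash wasn't scaled up either, repeat it at eight times the usual volume before extracting, or you'll carry over more inner membrane protein.

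Should much of the OmpF still stay behind, it is probably clinging to the peptidoglycan. Treat with 0.1 mg/mL lysozyme and extract at 37 °C with 5 mM EDTA. An unboiled lane will confirm that you've recovered trimer, which runs well above the roughly 37 kDa boiled monomer.

If you're short of octyl-POE, do successive 20 to 30 mL extractions until little more comes out. The larger volume needn't be a nuisance afterwards, since you can load it onto an anion exchange column at low salt and concentrate it there.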